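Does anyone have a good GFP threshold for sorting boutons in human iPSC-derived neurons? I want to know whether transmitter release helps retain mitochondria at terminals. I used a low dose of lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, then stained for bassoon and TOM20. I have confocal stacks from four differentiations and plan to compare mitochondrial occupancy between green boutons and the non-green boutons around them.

**Best answer:** The toxin is an enzyme and can cleave VAMP2 at expression levels that leave GFP undetectable. Many non-green boutons may therefore be silent under any threshold, shrinking your difference.

Infect sister cultures on the same day, equally sparsely, with either your virus or a matched synaptophysin-GFP-only virus. Compare clearly green boutons between groups, using coverslips as units and differentiations as blocks.

The evidence for hidden silencing is qualitative and from one culture system. Check yours by staining for uncleaved VAMP2 and comparing non-green boutons with boutons in toxin-free cultures.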